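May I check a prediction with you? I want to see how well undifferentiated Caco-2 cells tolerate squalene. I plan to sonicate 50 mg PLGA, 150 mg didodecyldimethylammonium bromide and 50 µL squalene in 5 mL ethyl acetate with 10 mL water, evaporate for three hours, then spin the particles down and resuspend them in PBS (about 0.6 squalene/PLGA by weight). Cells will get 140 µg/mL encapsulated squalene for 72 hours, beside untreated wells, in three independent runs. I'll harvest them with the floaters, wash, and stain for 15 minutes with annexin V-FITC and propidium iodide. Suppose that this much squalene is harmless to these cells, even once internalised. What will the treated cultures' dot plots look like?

If untreated wells looked healthy but treated cells died despite harmless squalene, the cause would be something else delivered with it. PLGA is a weak candidate, since the dose brings about 230 µg/mL of a polymer that cells generally tolerate at that level.

The step before dosing matters more. Didodecyldimethylammonium bromide is a membrane-disrupting cationic surfactant, used here at three times the polymer mass, and the particles are pelleted without washing. Complete carryover would give about 700 µg/mL in the wells. Even 1% gives 7 µg/mL, or 15 µM, roughly where such surfactants become cytotoxic. Retention could easily be higher, because this poorly soluble, double-chained molecule associates with both polymer and oil. Serum binding is unlikely to protect cells sufficiently for 72 hours, and untreated wells cannot reveal the problem.

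The treated plots will therefore most likely show extensive death: a depleted double-negative quadrant, many annexin V and propidium iodide double-positive events, a smaller annexin-only population and abundant debris, perhaps with few intact cells. This would repeat across runs and resemble squalene toxicity. The surfactant should be greatly reduced and washed out, or replaced with polyvinyl alcohol, with identically prepared squalene-free particles tested at a matched dose.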